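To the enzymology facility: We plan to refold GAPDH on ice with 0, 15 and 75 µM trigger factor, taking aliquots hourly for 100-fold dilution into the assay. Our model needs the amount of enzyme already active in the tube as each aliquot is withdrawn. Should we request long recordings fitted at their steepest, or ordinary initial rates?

Reply: A brief reading can sell a slow sample short when the aim is to learn what it can eventually do. The drug Yoda1, for instance, dehydrates red cells within minutes in saline but looks ineffective on that schedule in culture medium, probably because calcium is lower. Likewise, trigger factor holds up the assembly of nearly folded GAPDH subunits, so early slopes understate recoverable enzyme.

Your model, though, asks what is active at the moment of withdrawal. Subunits that assemble later in the cuvette don't belong in that number, and a late fit would count them. Request initial rates. We'll read immediately after mixing and compare with equal native enzyme, subtracting the blank from each.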